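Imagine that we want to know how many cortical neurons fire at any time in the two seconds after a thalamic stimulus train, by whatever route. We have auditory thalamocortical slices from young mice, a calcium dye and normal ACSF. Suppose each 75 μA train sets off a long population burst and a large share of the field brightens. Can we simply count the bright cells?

Slow imaging lumps directly evoked spikes together with spikes from network bursts, or UP states. That matters when you want only the direct responders. In these slices, bursts can start at weaker currents than detectable direct spikes, so you would then consider suppressing the network.

But look at our question, which says "by whatever route." A neuron recruited by the burst belongs in our answer, and suppression would remove much of what we came to measure. So we keep normal ACSF, count the cells with transients above baseline noise, and report total evoked responders.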